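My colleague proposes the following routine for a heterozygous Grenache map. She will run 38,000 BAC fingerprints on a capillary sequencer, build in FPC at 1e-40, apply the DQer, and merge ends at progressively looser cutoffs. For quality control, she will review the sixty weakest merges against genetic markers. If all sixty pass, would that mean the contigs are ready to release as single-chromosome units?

Sixty passes would support those sixty merges and leave the interiors of the contigs untested. In this kind of map, different chromosomes can become joined in the first build and early DQing. Adding a rebuild at 1e-60 would not close the gap, since most such joins hold.

I recommend extending the marker review along whole contigs. Treat two or more clones on one chromosome, plus two or more on another, as a chimera, bearing in mind that this cannot expose errors within one chromosome. Look for each bad junction in the pre-merge assembly to see where auditing is needed.

These chimeras tend to retain around 20% or more questionable (Q) clones, although labs disagree in their results. She should test whether Grenache contigs at that level are chimeric more often than low-Q contigs with similar sizes and marker counts. A clear difference, based on more than a few cases, would make Q fraction worth trying as an inspection order. Failing that, she should screen across the map.

Approve release once confirmed chimeras are separated, manually where necessary, into pieces that each map to one region.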